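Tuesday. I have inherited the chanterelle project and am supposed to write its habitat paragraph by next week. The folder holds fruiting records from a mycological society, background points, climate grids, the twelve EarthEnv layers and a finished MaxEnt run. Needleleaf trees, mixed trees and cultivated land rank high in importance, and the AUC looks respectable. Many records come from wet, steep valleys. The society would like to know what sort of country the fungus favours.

I could simply translate the curves into prose, but what does a needleleaf score of 35 mean? These layers were merged from several classified maps. It might be a partly wooded pixel, or a fully wooded one that the maps label differently. If the fungus was collected where they conflict, its scores will be spread thinly, and I could end up claiming that a tree symbiont avoids trees.

First I will put the direction of every important class response in one table. Contrasting classes all falling, with nothing rising, would be my warning.

The check that matters most comes next. For each pixel I need the largest class score, C = max(p1, ..., pK), as a measure of certainty. Open water stays out. Land classes dropped from MaxEnt go back in, or a confidently mapped shrubland would look uncertain just because shrubs were omitted.

I will display C next to suitability and plot its distribution for fruiting records against background points. There is no standard threshold, so low has to mean low relative to that background. Those valleys deserve a close look, since cloud and relief often degrade the source maps.

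If the records have high C and respond positively to a sensible tree class, I can worry less. If the best sites have low C, my paragraph will say, "The most suitable sites had uncertain land cover, which could reflect patchy vegetation, poorly fitting classes or mapping errors."

I cannot rescue a woodland edge story with a Shannon index from these layers, because disagreement raises that too. I would need site visits or independent aerial photographs. Until then, edges remain possible and I cannot size the bias.

Finally, I will rerun with climate only, then with canopy structure replacing land cover, comparing predicted area and overlap alongside AUC. The replacement may not help. Either way, the present AUC and importance rankings cannot tell me that these layers describe habitat.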